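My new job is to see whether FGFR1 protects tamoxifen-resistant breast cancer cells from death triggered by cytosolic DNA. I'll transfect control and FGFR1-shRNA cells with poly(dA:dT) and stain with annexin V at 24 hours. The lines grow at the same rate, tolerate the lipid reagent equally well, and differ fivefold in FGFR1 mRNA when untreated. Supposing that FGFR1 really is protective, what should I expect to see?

Unequal toxicity from the lipid is the obvious worry, but both lines tolerate it alike.

What bothers me more is that my prediction assumes a starting difference will last through the treatment. If a challenge wears that difference away, the outcome reflects a smaller contrast than the one I think I set up. Here the contrast is FGFR1 abundance. If it persists, I expect more death in the knockdown. If it closes, I could see little or no excess, and wrongly reject protection.

I can't predict which I'll get. Poly(dA:dT) can return silenced FGFR1 mRNA part or all of the way to control levels in 24 hours, without altering it in the controls themselves. The cause is unknown, and the evidence covers just one hairpin and no protein measurements.

So I'll split each harvest, mock and stimulated, between staining and FGFR1 qPCR. My untreated knockdown-to-control ratio is 0.2. If the stimulated ratio is near 0.9, only 10% knockdown remains, and equal death settles nothing. In that case I'll follow FGFR1 protein over the day and retest protection in knockout cells.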